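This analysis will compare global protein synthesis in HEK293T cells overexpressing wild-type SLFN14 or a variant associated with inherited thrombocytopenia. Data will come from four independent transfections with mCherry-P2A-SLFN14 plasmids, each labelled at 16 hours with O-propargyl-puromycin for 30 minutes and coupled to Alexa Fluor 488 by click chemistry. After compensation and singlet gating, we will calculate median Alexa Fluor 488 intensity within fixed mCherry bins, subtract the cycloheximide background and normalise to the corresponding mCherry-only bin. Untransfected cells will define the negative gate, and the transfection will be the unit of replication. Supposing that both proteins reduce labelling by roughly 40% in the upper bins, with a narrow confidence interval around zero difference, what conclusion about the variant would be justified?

I start with what the green signal measures: puromycin analogue attached to nascent chains during the 30-minute pulse. Cycloheximide subtraction removes signal unrelated to translation, and the matched mCherry-only bins account for transfection burden and residual spillover. An inactive variant should therefore sit near the control, and a 40% reduction is hard to explain that way.

Could the construct be creating the resemblance? A bulky N-terminal fusion might alter SLFN14, but P2A separates the proteins during translation and leaves just a proline, plus any linker residues, on SLFN14. Some uncleaved fusion is likely, though usually a minority. To erase a real difference, that minority would have to dominate the activity, or the small remnant would have to selectively impair or rescue one protein. Neither seems likely when both suppress labelling substantially in the same design.

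I also wonder what equal mCherry really matches. It reports how much protein was made from the construct, but the separated proteins can decay at different rates. A less stable variant could thus be present at a lower level, and a plateau at high expression could conceal a difference in potency. That would matter for a claim about activity per molecule, which needs SLFN14 abundance measured, but it would not undo the observed cellular effect. The lower bins already collected will show whether the curves separate before any plateau.

I would conclude that the variant retains the ability to suppress global protein synthesis, and does so about as strongly as wild type at matched, high reporter expression in HEK293T cells at 16 hours. The narrow interval makes this positive evidence of similarity, excluding differences beyond its limits under these conditions. It leaves open effects on particular RNAs or in megakaryocytes, so it does not show that the variant is benign.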